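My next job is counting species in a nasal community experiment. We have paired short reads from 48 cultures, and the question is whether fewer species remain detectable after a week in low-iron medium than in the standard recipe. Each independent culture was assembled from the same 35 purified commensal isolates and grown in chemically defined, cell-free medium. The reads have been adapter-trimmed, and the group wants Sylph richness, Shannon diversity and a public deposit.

Nasal bacteria and Sylph richness make me think about host removal. In swabs dominated by human DNA, very-sensitive-local Bowtie2 with unpaired mates can sharply reduce species counts while barely shifting composition. It may discard scarce bacterial reads, or it may remove human reads that support false calls. With swabs I would measure richness under two filters.

These cultures, though, came from purified isolates in defined medium. There is no host DNA to remove, and no host alignment has touched the reads. Neither mechanism applies, so one ordinary analysis will do.

1. I'll check read quality, confirm that the adapters are gone, and look at depth per culture. Scarce members are harder to detect in shallow libraries, so I'll subsample to a common depth if the libraries differ much.

2. I'll profile the trimmed pairs directly with Sylph, using the same database and settings throughout. First I'll confirm that the database represents every species we inoculated.

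3. I'll compare the calls with the isolate list and inspect any blanks. Unexpected species will need checking for contamination or misassignment.

4. I'll count detected species in each culture. Shannon diversity is H = −Σ p ln p, where p is each species' relative abundance as a fraction. Evenness is H / ln(richness), provided more than one species is present.

5. I'll compare low-iron and standard cultures, with the culture as the unit of replication, and report the difference with a confidence interval. I'll also list which species go undetected most often, bearing in mind that they may persist below the detection limit.

6. I'll deposit the reads with the medium recipes, software version and database details. There is no donor genome in these libraries to protect.

I can start the profiling today and give the group a single richness table.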